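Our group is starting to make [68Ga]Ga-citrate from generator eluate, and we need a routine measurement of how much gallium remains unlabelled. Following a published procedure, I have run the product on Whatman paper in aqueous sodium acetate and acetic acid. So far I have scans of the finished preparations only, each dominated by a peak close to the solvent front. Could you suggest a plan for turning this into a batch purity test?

Change the support to iTLC-SG first. On paper in that buffer, unlabelled gallium can form two peaks, around Rf 0.2 and 0.95. The latter coincides with your product, so purity can be overstated however you integrate, and product scans alone cannot expose the error.

1. Dissolve 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water.
2. Spot a few microlitres of eluate and product on separate iTLC-SG strips, and develop both for 8–10 cm. Expect peaks near 0.1 and 0.9, respectively.
3. Require the eluate to give one peak, with nothing in the product region. Findings elsewhere are mixed, so this check on your own materials is essential. If it fails, try iTLC-SG in methanol/acetic acid (9:1) and repeat the controls.
4. Run batches identically and divide each scan near 0.5. With background and decay corrected, purity (%) = 100 × product counts / total counts. The customary limit is above 95%.
5. Run another iTLC-SG strip in acid-citrate-dextrose solution A. Its origin percentage is colloid, which should already be included in the first strip's impurity.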